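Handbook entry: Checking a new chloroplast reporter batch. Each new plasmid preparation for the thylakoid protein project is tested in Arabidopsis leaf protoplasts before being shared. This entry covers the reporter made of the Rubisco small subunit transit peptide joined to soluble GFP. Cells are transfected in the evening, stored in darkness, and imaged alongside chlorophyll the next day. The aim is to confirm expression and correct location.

Darkness can mislead when a membrane protein must travel onward to the thylakoids, because that step can stall. This reporter is soluble and ends its journey in the stroma, so the routine incubation is appropriate.

1. Keep cells in W5 at 22 °C for 12 hours in darkness, since import continues without light.
2. Image GFP and chlorophyll together to confirm that the reporter is inside chloroplasts.
3. Accept a diffuse internal signal distinct from chlorophyll, because that is the expected stromal pattern. No illuminated plate is needed.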